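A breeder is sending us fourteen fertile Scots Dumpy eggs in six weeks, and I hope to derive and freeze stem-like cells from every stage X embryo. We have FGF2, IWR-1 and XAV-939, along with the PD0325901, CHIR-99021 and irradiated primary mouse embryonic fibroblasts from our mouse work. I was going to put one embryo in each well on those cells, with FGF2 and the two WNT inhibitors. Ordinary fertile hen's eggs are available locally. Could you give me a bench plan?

The primary fibroblasts are what catch my eye. Your medium will not stop most chicken blastoderm cells from differentiating on them, even with both inhibitors, and fourteen embryos might give you just a couple of cultures. Switch to STO mouse fibroblasts and you can reasonably hope for colonies from most or nearly all.

1. Start expanding STO now in DMEM containing 10% fetal bovine serum.
2. Arrest them with mitomycin C at 10 µg/mL for two hours. Wash them and freeze sufficient vials for the whole project.
3. Rehearse the remaining steps with local eggs to check the batch and set inhibitor doses. The evidence for STO is narrow, and your breed may respond less well.
4. On the day before dissection, thaw feeders into 24-well plates treated with 0.1% gelatin.
5. Isolate each area pellucida, disperse it by gentle pipetting, and seed it alone with IWR-1, XAV-939 and 4 ng/mL FGF2. Higher FGF2 doses of 10 to 20 ng/mL compromise passaging. Keep PD0325901 and CHIR-99021 in the freezer, as either will cost you colonies.
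6. Feed daily. On day two or three, dissociate with Accutase for five to seven minutes and transfer onto new STO in 12-well plates.
7. Score flat colonies with large nuclei and prominent nucleoli. Your efficiency is colony-forming embryos divided by embryos seeded. If differentiation is widespread, investigate the feeders before adding growth factor.
8. Confirm identity with SSEA-1 staining, three-germ-layer differentiation in embryoid bodies, and POUV, SOX2 and NANOG expression. Expect weaker expression than in fresh blastoderm.
9. Freeze at an early passage and thaw a test vial to check recovery.

Tell the breeder that these cultures persist for only several passages. Even good differentiation in a dish does not show that they could enter the germline or rebuild the flock.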